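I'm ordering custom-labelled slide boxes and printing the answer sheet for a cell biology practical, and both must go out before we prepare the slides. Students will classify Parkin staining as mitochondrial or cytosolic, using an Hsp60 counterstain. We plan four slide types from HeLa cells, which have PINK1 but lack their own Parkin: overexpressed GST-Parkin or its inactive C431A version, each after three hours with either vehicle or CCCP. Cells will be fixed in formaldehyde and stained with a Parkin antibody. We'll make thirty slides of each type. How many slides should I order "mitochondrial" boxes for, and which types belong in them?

What is the textbook answer? It is thirty slides, with only active Parkin plus CCCP looking mitochondrial. C431A cannot transfer ubiquitin and normally stays largely cytosolic. But does that carry over to this fusion?

Why does the mutant usually fail? CCCP stabilises PINK1, which phosphorylates the little ubiquitin already on mitochondria. Parkin binds that phosphorylated ubiquitin. Active Parkin then adds more ubiquitin and builds more binding sites. C431A can still bind, but cannot amplify. With no native Parkin in HeLa cells to help, it is recruited too weakly to see.

Could anything else produce mitochondrial staining without catalysis? GST could, because it forms dimers. Each dimer carries two Parkin molecules and can grip two neighbouring phosphorylated ubiquitins. That should greatly slow its release. A bulky tag at the amino terminus may also loosen Parkin's closed shape. Three hours gives PINK1 plenty of time to make sites. So the fusion may accumulate where single mutant molecules would not.

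Could real recruitment be hidden? Yes, very high expression could leave a cytosolic haze over a limited number of sites. That is my main doubt, and the mutant may look weaker. Would fixation or the counterstain mislead me? Formaldehyde should preserve the pattern, and matrix Hsp60 should still mark mitochondria at three hours.

Would the vehicle slides turn mitochondrial too? I doubt it. Healthy mitochondria keep PINK1 low, so even a dimer has little to hold.

I would order "mitochondrial" boxes for sixty slides, covering GST-Parkin with CCCP and GST-Parkin C431A with CCCP. The sixty vehicle slides go under "cytosolic". I am confident about three types, but the treated mutant is an inference that I rate only somewhat better than even. Since printing comes first, I would word its answer as "mitochondrial expected, possibly partial" and order thirty slides' worth of spare "cytosolic" labels.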